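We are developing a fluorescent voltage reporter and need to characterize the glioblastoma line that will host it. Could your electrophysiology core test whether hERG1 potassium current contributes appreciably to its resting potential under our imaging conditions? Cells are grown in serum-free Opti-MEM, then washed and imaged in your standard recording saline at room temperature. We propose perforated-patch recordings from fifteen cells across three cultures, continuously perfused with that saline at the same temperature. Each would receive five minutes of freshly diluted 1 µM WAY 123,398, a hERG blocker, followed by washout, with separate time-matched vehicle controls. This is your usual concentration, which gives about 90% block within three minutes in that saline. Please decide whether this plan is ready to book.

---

Your cells begin in Opti-MEM, so the first question is whether anything from the medium follows them into the recording and weakens the blocker. There is no serum to bind the drug, and washing followed by continuous perfusion should remove the small amount of supplement protein. Losing growth factors and cooling to room temperature could change hERG1 activity, but your imaged cells undergo the same changes, and theirs is the state you want to characterize.

Next the pipette seals on. Conventional whole-cell recording could wash out cytoplasmic regulators and let the current run down, whereas perforated patch largely retains them. Seal leak can still depolarize a small cell, and access can drift. However, each cell supplies its own baseline, and the time-matched vehicle recordings will show how much the voltage wanders without drug.

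Then the blocker arrives. Too little exposure would make a negative result meaningless, but this concentration gives about 90% block within three minutes in the same saline, and you allow five with a fresh dilution. I know as a matter of pharmacology that many hERG blockers need the channel to open, which might seem a difficulty in an unstimulated cell. Yet any channels supporting the resting potential must be opening at rest, so the relevant ones are accessible. Block could develop more slowly there, but an appreciable contribution should still show as a depolarization even if block is incomplete.

Finally the drug leaves, possibly slowly, since blockers of this kind can be trapped in the channel. Recovery would strengthen a positive result, but incomplete recovery would not overturn a depolarization that follows drug arrival and is absent with vehicle. Fifteen cells across three cultures is a reasonable sample for an appreciable within-cell change and will show whether it repeats between cultures.

I am fairly confident that this experiment will answer your question, because the cells reach the measurement in the state in which you will image them and the drug exposure is already established. The plan is ready to book as written.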